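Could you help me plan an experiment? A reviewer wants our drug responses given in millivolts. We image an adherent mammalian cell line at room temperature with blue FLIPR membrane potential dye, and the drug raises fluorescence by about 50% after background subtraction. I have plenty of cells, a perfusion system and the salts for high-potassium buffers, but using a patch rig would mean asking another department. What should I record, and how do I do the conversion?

Calibrate with potassium steps and a Nernst fit, then let the fitted slope tell you whether you need that rig. The approach can get within about 10% of voltage clamp, but only where K⁺ sets the potential during the steps. That is not guaranteed in any line, including HEK.

1. Measure baseline fluorescence, F0, in 5 mM K⁺. Remove background from this and every later reading.
2. Perfuse 15, 25, 45, 75 and 120 mM K⁺, taking out equal amounts of Na⁺. Hold dye and quencher concentrations steady throughout.
3. Wait about 30 seconds for each plateau, F, as the dye responds over several seconds.
4. Fit a straight line to ln(F/F0) versus ln(K/5) and inspect it for curvature. Include an intercept and omit anything at or below 10 mM, where cells depart from Nernst behaviour. The slope is −z, with z the dye's apparent charge. Repeat this for every preparation.
5. Judge z against −0.7. This matters most. A magnitude of 0.6–0.7 is reassuring, while 1 or higher suggests a compressed voltage scale and answers that are too low. If it is well below 0.6, your cells may depolarise less than the equation predicts, making your answers too high by a factor of two or more. Borrow the rig and record fluorescence under perforated-patch clamp before using such a calibration.
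6. Convert with ΔV = (25.4 mV/|z|) × ln(F/F0). The constant is for 22°C and is proportional to absolute temperature. Your 50% rise means F/F0 = 1.5, or about 16 mV if |z| proves to be 0.65.

Resist putting literature permeabilities into the Goldman-Hodgkin-Katz equation. If their Na⁺ and Cl⁻ terms are too large for your line, you could lose a third to a half of the response while the fit still looks excellent.

Tell the reviewer that these are estimated changes, with no absolute potential implied. The expected charge has had little direct electrical validation, and it may differ on a plate reader or under other conditions.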